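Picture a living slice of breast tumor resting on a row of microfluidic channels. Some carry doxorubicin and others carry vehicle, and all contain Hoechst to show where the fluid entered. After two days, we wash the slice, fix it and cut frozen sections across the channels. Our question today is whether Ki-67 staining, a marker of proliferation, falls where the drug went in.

Most of you would now reach for the buffer. Go to the microscope first, while the sections are dry. Hoechst can keep its pattern through all that processing and still spread to every nucleus once you wet the slide. Your stripes widen or vanish, and even a quick look in PBS may come too late.

We think leftover dye enters cells that are now dead and permeable. That explanation is untested and the speed is unmeasured, so watch what wetting does to a spare section of your own.

Bring your slides to room temperature in a closed jar of desiccant, and let them air-dry in the dark. Photograph each whole section with nothing on it. Can you see the outline and the labeled delivery surface? Do the stripes match the channel spacing? Only then do you stain.

Overlay the two pictures using edges and holes. Never align on Ki-67, because that assumes your answer. Finally, copy over the lane centers and compare drug with vehicle, dividing stained area by tissue area in strips of equal width and depth.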